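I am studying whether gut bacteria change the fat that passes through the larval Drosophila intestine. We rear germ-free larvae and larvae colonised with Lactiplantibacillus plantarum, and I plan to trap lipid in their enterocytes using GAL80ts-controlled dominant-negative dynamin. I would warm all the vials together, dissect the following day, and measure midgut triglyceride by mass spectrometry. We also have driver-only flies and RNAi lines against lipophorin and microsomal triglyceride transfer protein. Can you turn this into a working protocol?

Shorten the induction to about 6 hours, as this matters more than anything else in the protocol. Dynamin inhibition traps lipid only temporarily. Droplets are increasing by 3 hours and plentiful by 6, yet strongly depleted by 24, conceivably because the cells also stop taking lipid in. Next-day samples could conceal retention or invert it, leaving any bacterial effect uninterpretable.

Begin with a Nile red series in both germ-free and colonised animals, sampled 0, 3, 6, 9, 12 and 24 hours after transfer from 18°C to about 29°C. Use your actual food and stage, and treat driver-only larvae the same way. Select the first time at which the guts resemble those lacking lipophorin, keeping 6 hours as the fallback if a pilot is impossible. This check is worthwhile because the evidence is qualitative and limited to second instars. Neither the true peak nor a late drop below controls is established.

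For the main collection, grow each group at 18°C to just short of the target stage, then place it on prewarmed food. Space the transfers to match your dissection pace, since warming everything together gives the last pools longer induction.

Run a total triglyceride assay on extra guts and size the internal standard accordingly. Levels should exceed controls, but staining cannot tell you by how much. Divide the final values by polar lipid, and compare each microbial condition with its matching driver-only group.

At every harvest, verify loading in stained littermates. Where antibodies are available, confirm that lipid transfer particle has gathered at enterocyte borders and that the lipophorin pattern is unaltered. Few droplets should prompt an earlier sample before you prolong warming or blame the transgene.

Finally, both RNAi lines give lasting retention and can be collected later. Their guts will have been blocked far longer, so examine relative species composition alongside total triglyceride when comparing them with the dynamin group.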